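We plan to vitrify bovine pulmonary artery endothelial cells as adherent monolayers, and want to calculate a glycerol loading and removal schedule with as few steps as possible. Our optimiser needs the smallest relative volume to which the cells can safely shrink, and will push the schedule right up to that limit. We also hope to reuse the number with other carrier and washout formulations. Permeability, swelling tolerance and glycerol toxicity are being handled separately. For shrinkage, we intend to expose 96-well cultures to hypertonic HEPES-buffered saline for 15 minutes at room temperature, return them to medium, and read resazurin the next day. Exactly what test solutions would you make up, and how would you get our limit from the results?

The optimiser will treat this number as a limit on volume alone, and will apply it in formulations we have not tested. Saline made hypertonic with NaCl shrinks cells, but it also raises external ionic strength and may let sodium leak inward. Injury could then reflect salt, and leakage could leave cells larger than calculated. A salt-only limit might therefore be wrong in either direction for a sucrose washout.

Sucrose added to isotonic saline removes water without the extra salt, so comparing the two at equal osmolality would show whether one number can travel. Its viscosity slows exchange, but thorough replacement of the liquid should handle that.

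Fifteen minutes should be ample for water equilibration, and suits steps of similar length. Next-day resazurin captures both delayed death and detachment, which each count as failure here. Handling losses should cancel against isotonic wells given identical washes. Abrupt return to medium adds rehydration stress, but that probably errs towards safety.

I would make isotonic HEPES-buffered saline containing calcium and magnesium, at pH 7.4 and 300 mOsm/kg, then add either sucrose or NaCl to reach 600, 900, 1200, 1600, 2000, 2500 and 3000 mOsm/kg. Both series would share plates across three independent cultures. For each, I would fit blank-corrected, control-normalised signal against osmolality and take the osmolality where the lower confidence bound crosses 90 percent, since the optimiser leaves no margin. Relative volume is then b + (1 − b) × 300/M, where M is that osmolality and b is the osmotically inactive fraction from the permeability work.

I would give the optimiser the larger of the two limiting volumes, treating it as transferable only if the curves agree. My one check would be measuring each solution's osmolality, because concentrated sucrose is markedly nonideal. I am fairly confident this gives a safe limit, but much less sure that it will prove independent of the solute.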